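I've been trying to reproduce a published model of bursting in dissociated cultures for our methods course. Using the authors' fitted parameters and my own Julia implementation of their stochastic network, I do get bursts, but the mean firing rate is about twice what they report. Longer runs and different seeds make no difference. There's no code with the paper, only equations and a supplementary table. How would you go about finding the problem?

My first bet is a mismatch in units or conventions, especially around the time step. An error that survives new seeds and longer runs is systematic, although recurrent feedback means a twofold rate need not come from a literal factor of two.

First check that you are measuring the same thing. Their mean might include silent units, be per electrode, or come from binary bins that hide multiple spikes. Then set all coupling to zero, disable adaptation and spike history, and compare the rate with what the baseline parameters predict. If that fails, the problem is in spike generation or counting. If it passes, restore the terms one at a time.

I would check these in order:

- The time step may enter incorrectly. For Poisson spiking, spike probability per step is 1 - exp(-rate × dt), with consistent units, and white noise increments scale with sqrt(dt). Halving dt should barely change a continuous-time model, whereas a discrete-time fit needs the authors' exact bin width.
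- The kernels may be normalised differently. Unit peak and unit area exponentials differ by a factor of the time constant. Inject one spike and compare the response with a hand calculation.
- Negative feedback may be too weak. Check the signs and recovery times of inhibition, adaptation and depression, and look for intervals shorter than the refractory period.
- The update may be wrong. Look for a transposed weight matrix or spikes delivered twice. In Julia, old = new makes both names refer to one array, so use copy or old .= new.
- The count distribution may differ. If theirs is a saturating GLM with negative binomial counts, Poisson draws pass the uncoupled test but can prolong bursts, apparently because runs of empty bins help end them. For mean count λ and shape r, use NegativeBinomial(r, r/(r + λ)).

Their figures can shorten the search. Excess firing between bursts suggests baseline drive or noise, oversized bursts suggest coupling, adaptation or the count distribution, and normal bursts arriving too often suggest drive or recovery time.

If everything passes, send the authors your parameter list and a raster and ask for their code, since tables do contain typos. For the course, adjusting one parameter to match is reasonable if you document it.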